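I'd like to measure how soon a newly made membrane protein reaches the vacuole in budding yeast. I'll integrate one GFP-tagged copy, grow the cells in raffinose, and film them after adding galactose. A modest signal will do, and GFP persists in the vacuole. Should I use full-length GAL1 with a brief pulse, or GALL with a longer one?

Both options rely on the cells being empty when filming starts. Repression is seldom absolute, however, and a durable product turns slow synthesis into a visible stock. Nor does a switch's reputation guarantee much. One tetracycline-controlled cassette is well regulated in E. coli but nearly always on in Pseudomonas putida, possibly because repressor is scarce, so its uninduced cultures are no baseline at all.

For you, the stock would be GFP delivered to the vacuole during growth in raffinose. You could mistake it for the first arrivals and underestimate the transit time.

Take GAL1. It is natural to expect the gentler promoter to be quieter beforehand, but GALL leaks more in raffinose even though its induced peak is some 50-fold lower. The likely reason is that shortening it broke up two neighbouring Gal4 sites needed for full inhibition by Gal80. Glucose hides the difference, so a check there won't help. Measure steady-state fluorescence in raffinose from a single-copy reporter with no degron, and subtract that of untagged cells in the same medium. Inspect your final strain's vacuoles before adding galactose, and if GAL1 makes too much protein, trim the pulse.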